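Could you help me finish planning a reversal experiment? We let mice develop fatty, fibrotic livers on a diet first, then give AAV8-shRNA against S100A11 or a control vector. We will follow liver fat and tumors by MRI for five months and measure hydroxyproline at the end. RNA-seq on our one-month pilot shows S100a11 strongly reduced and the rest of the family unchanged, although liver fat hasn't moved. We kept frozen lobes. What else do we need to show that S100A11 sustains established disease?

Blot those lobes for S100A10 as well as S100A11 before you finalize the groups. Long-running S100A11 knockdown can partly deplete S100A10 protein with its transcript intact. RNA-seq cannot see that, and a quick hepatocyte transfection can miss it too. Since S100A10 loss reduces fibrosis and encourages tumors in fatty liver, it could flatter your hydroxyproline result and hide a fall in tumor number.

The depletion has limited support, masking is still a hypothesis, and results from different labs are mixed. Here is how to find out what holds in your mice.

1. Run western blots and RT-qPCR for both targets on the same livers, aiming for about eight treated and eight control animals. Use paralog-specific antibodies.
2. Normalize each signal to loading or reference genes, then divide by the control mean. Low S100A10 protein with normal mRNA suggests post-transcriptional loss. If both are low, suspect cross-targeting or transcriptional regulation.
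3. Repeat this at the endpoint, because nearly complete knockdown can fade to about half within a few months. Don't discard the pilot over unchanged fat, which may take months to respond.
4. If S100A10 is reduced, add an arm that silences only S100A10, ideally to the same degree, with your diet, vector and schedule. Labs disagree on whether its loss relieves or worsens steatosis, so you need this arm to learn whether any fat benefit might be inflated or masked. Don't subtract its effect, since the contributions need not add.
5. To test attribution, restore S100A10 to control levels during S100A11 knockdown, and try a second shRNA.
6. Score tumor number and volume separately, because size can change while counts do not.

Until S100A10 is shown to be preserved or restored, credit the outcomes to the knockdown treatment. State the possible biases, report how fat responded in the added arm, and don't read unchanged counts as proof that S100A11 is irrelevant to tumor formation.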